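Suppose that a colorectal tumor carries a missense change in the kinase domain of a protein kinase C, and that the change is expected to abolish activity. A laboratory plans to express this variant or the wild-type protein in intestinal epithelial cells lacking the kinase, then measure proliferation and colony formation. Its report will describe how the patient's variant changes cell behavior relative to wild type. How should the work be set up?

Inactive kinases call for special care when they are used to decide whether a function needs catalysis. In PKCα, two substitutions at the same aspartate both eliminate activity yet can behave differently in cells, so failure of one to rescue leaves that question open. The default is then to compare two inactive alleles with wild type at matched abundance, favoring the one whose regulation resembles wild type. Laboratories have not all obtained the same results, and anyone drawing such an inference should check in their own system.

Here, however, the report concerns the patient's variant itself. Any change it makes to shape, stability or partner binding is part of what is being described. A different substitution could not stand in for it, and the ordinary design is correct.

Begin by making the exact substitution and sequencing the whole coding region, so that no stray change contributes to the phenotype. Use the same vector, promoter and tag for variant and wild type.

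Next, introduce each construct, and empty vector, into the same parental cells. Prepare several independent populations so that the peculiarities of one clone cannot decide the outcome.

Aim for expression near the endogenous level, and measure the proteins by immunoblot. Record any consistent shortage of variant protein despite equal transcript levels, since that may be one of the variant's effects.

Then seed equal numbers of cells, count them over several days, and score colonies after a fixed interval under identical conditions. Compare variant with wild type across the independent populations, using empty vector to show how the cells behave with neither protein.

Finally, word the conclusion to fit the question, stating how much the variant changes each measurement and making no claim that catalysis is responsible. For this purpose the single tumor variant is the right reagent, and the laboratory should proceed as planned.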